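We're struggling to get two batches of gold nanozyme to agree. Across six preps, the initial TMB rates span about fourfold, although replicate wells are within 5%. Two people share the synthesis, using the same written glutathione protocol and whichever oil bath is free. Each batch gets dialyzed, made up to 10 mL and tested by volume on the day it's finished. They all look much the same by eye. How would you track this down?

My first suspects are the oil baths and synthesis pH, followed by variable recovery and cleanup during dialysis. Glutathione cluster formation is sensitive to temperature, and baths at the same setting can run well apart. Your tight replicates clear the pipetting, but testing by volume on different days mixes up gold concentration, catalyst quality and assay drift.

Start by running all six batches on one plate with fresh TMB and peroxide. If the spread collapses, suspect the daily assay reagents or temperature, bearing in mind that the batches have also aged. Measure gold by ICP if you can, or use absorbance at 400 nm as a rough guide. If rates agree per unit gold, you only need to dose by concentration. Compare absorption and emission spectra too, and sort the results by bath, operator and date, though six preps will only give a hint.

Have both people record the pH before heating. Clusters grown near pH 10 are far more active than those grown at the unadjusted pH of about 2, despite similar size and ligand content. If your protocol adds base, differences in dose or timing could explain the spread, so adjust to a measured pH. If it doesn't, pH is a less likely cause, though a batch brought to pH 10 with NaOH is worth trying for the extra activity. Keep the assay acidic.

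If the difference survives, split one premixed reaction into four and have each person run a flask in each bath, with a thermometer in a matching flask of water. Dialyze them identically and assay together. A bath effect calls for one designated bath with probe control and a fixed heating time. If it follows the person, or all four agree, watch each other do a full prep, looking at addition speed, stirring and stocks. Chloroauric acid absorbs water and glutathione solutions oxidize, so share one gold stock and dissolve the glutathione fresh.

Meanwhile, redialyze some of the slowest batch. Leftover glutathione reduces blue TMB back to colorless, often giving a lag before the color rises. If activity improves, standardize the dialysis, for example at 3.5 kDa with three 1 L changes over 24 hours.

From then on, keep a good batch cold and dark as a reference for every plate, and accept new ones within about 20% of it per unit gold. If they still wander, make one large or pooled lot for the whole study.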